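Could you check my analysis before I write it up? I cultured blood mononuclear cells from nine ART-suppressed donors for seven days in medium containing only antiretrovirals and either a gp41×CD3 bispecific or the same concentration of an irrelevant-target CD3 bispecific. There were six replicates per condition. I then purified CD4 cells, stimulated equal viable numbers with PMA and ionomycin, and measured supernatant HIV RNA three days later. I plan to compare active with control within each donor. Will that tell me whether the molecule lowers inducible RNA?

Yes, that comparison answers your question. These assays become harder to read when the first week includes a PKC agonist. Such pretreatment can lower the later response by itself and hide a bispecific's effect, so each donor then needs vehicle and agonist-only cultures. Your first week contained only antiretrovirals and the bispecifics. PMA is a PKC agonist, but your cells first met it at the readout, so there is no earlier agonist exposure to account for.

I would proceed with the two arms you have.

1. Review CD4 recovery and viability in both conditions, and confirm from your records that the plated numbers matched.
2. Check that each donor's control RNA sits well above the quantification limit. A donor with barely measurable RNA cannot show much of a decrease. Handle values below the limit by one consistent rule.
3. Take the median of the six active wells (T) and the six control wells (C), and calculate the percentage reduction as 100 × (1 − T/C). Your irrelevant-target molecule is the right reference because it accounts for CD3 binding without Env recognition.
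4. Compare the two sets of wells within each donor using a rank-sum test.
5. For the overall result, apply a signed-rank test to the nine log(T/C) values, so that the donor is the unit of analysis.
6. Plot every donor alongside the overall estimate and its confidence interval.

Where control RNA is ample and the arms are similar, report no detectable reduction under these conditions. Keep that conclusion specific to cells given no latency-reversing agent, since latently infected cells may display little Env. Where RNA falls, call it a reduction in inducible HIV RNA. You would need separate evidence to say that infected cells died.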